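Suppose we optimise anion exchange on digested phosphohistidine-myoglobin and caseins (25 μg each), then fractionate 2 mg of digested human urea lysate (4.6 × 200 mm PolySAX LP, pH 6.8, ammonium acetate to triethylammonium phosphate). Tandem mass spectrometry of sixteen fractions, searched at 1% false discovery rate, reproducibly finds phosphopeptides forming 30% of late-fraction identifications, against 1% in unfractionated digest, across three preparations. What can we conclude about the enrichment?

Let's start with what each measurement tells us. The standards helped us choose conditions, but the 30% and the 1% both come from lysate. At pH 6.8 a phosphate adds between one and two negative charges, so we expect phosphopeptides to elute late, alongside peptides rich in aspartate and glutamate.

Could lysate components compete for the column and spoil what worked with the standards? Our column has a bed volume of about 3.3 mL and a capacity of roughly tens of milligrams, so 2 mg is a modest load. Nucleic acids and acidic peptides may shift retention, but whatever competition occurred is already included in the result, which held across three preparations.

Could phosphohistidine decay in the lysate or during handling? Some could, although urea suppresses phosphatases and near-neutral separation avoids the acid that hydrolyses it quickly. Such losses matter if we claim phosphohistidine recovery, but they cannot manufacture an increase in phosphopeptides overall.

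We should also ask whether identification counts flatter us. Fractionation lets the instrument reach weaker ions, and errors can be more frequent among modified peptides than the overall 1% suggests. Yet even if every false match were a phosphopeptide, we would lose only a few percentage points, far short of the gap between 30% and 1%. Deeper sampling may contribute, but is unlikely to explain so large a share in just the fractions where charge predicts it.

So we can conclude that the method reproducibly enriches phosphopeptides from a complex human digest, by about thirtyfold as a share of identifications in the late fractions. About 70% of identifications there remain unphosphorylated, probably mostly acidic peptides. That figure is not a molar yield or a phosphohistidine-specific result. For those claims we would need standards spiked into lysate and confident site localisation.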